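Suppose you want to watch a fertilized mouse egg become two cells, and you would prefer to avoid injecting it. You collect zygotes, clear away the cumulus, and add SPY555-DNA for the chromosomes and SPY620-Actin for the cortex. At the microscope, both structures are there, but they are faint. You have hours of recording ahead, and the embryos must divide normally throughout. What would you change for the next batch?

Most of you will suggest more dye or more light, and either can interfere with mitosis. Try taking off the zona pellucida first. That sounds unnecessary, since we are dealing with small molecules and a porous shell, but zygotes stained without it are reported to be much brighter.

Before staining, put a few into acid Tyrode's and keep your eyes on them. The instant the shell is gone, move them gently through several drops of KSOM. Then give them their hour and a half in dye.

Now, what about yesterday's exposure? It belongs to yesterday's preparation. On these embryos it may saturate the detector and deliver light you do not need, so set it again, remembering that chromosomes brighten as they condense.

We owe this advice to just one laboratory, it applies to mouse zygotes, and the size of the effect is unknown. You can measure it by staining siblings with and without the zona and taking the ratio of their background-subtracted signals at equal, unsaturated settings.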